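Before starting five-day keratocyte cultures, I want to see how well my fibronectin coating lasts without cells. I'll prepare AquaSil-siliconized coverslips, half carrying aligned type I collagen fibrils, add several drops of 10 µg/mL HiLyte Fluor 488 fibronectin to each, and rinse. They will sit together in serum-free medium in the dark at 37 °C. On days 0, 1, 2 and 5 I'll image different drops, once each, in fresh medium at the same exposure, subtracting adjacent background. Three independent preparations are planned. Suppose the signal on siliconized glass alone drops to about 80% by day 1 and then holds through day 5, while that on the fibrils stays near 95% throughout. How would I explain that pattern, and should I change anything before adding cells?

Fibronectin adsorbs to hydrophobic glass through many weak contacts. Some molecules remain loosely held, while the rest spread and become almost irreversibly attached. On type I collagen it can also bind through its specific collagen-binding domain. The dye is covalently attached, so background-subtracted fluorescence tracks the protein remaining.

Could the dye simply be decaying at 37 °C? Dyes of this type are stable for days in neutral medium in the dark, and each drop is imaged only once. Decay should also continue past day 1 and affect both surfaces, yet the same label in the same medium holds at 95% on fibrils. It cannot reasonably account for the drop.

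The pattern therefore means that glass sheds a loosely bound fraction of about a fifth during the first day and retains the rest, while the fibrils keep nearly everything, consistent with specific binding. Both coatings last through the five days I need. I'll keep the protocol as it is and add the cells.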